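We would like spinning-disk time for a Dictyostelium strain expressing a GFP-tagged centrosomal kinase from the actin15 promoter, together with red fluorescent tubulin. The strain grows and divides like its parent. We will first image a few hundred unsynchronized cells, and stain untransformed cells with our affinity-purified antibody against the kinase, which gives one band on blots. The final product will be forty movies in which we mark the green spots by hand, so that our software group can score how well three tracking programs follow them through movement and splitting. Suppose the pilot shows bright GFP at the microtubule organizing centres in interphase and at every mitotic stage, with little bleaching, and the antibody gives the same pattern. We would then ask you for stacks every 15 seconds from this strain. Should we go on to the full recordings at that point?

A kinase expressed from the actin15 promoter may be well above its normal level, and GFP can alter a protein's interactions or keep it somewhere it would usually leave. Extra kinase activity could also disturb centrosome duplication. Normal growth makes a serious division defect unlikely, but the staining would not establish that the localization is natural. Even an antibody giving one band can cross-react with a permanent centrosomal protein, and so match an overexpressed fusion for an unrelated reason.

Would that uncertainty alter your result? You are scoring how well three programs follow visible spots against human marks on the same images. A spot is a valid target whether or not the native kinase would be there at that moment. Indeed, a fusion that stays on the centrosome throughout splitting is just what you need, and the pilot would show that you have one, bright and slow to bleach.

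Fifteen-second sampling should provide dozens of stacks per mitosis, and the red tubulin will help your annotators identify the poles. Dictyostelium is sensitive to light, so reduce the exposure if the first cells stall. I would go ahead with all forty recordings as proposed, describing the GFP simply as a centrosome marker.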